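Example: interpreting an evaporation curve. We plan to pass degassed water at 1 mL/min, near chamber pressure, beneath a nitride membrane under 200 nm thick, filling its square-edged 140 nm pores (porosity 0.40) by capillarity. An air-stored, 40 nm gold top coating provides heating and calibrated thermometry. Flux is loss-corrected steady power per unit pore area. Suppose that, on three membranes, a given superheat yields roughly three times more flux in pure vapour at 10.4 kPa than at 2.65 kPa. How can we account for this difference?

I'll start with what changes between the two chamber conditions. Saturation at 2.65 kPa is about 22 °C, and at 10.4 kPa about 46.5 °C. Equal superheat therefore does not mean equal driving pressure: the saturation curve rises by roughly 0.16 kPa/K in the first case and 0.53 kPa/K in the second. Kinetic theory makes heat flux proportional to that pressure excess times the latent heat, divided by the square root of absolute temperature. The slope ratio of 3.3 then becomes a flux ratio of about 3.1.

Does the evaporating area really cancel in that ratio? If water spread over the gold, dividing by pore area would inflate the flux. But air-stored gold carries adsorbed organics and wets poorly, and square pore edges pin the meniscus. With the feed near chamber pressure, little pushes water past those edges. A fixed area error would cancel, and even going from perfect pinning at low pressure to complete coverage at high pressure would give only 2.5-fold. That would also multiply the kinetic factor, giving nearly eightfold overall, so I see no sign of it.

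I also wonder about the warmer water being less viscous and slightly more conductive. The pores are so short that viscous losses should be far below the roughly megapascal capillary pressure available, so supply limits neither case. Conduction across roughly 100 nm of water gives several MW/m²K, against an interfacial conductance of several tenths to around one. The gold may thus read somewhat warmer than the meniscus, particularly at high pressure, but that would modestly reduce the ratio and could not create it.

I would attribute the threefold difference to interfacial evaporation kinetics. Warmer, denser saturated vapour carries about three times more net flux per kelvin, with no change in accommodation coefficient needed. Plotting mass flux, divided by vapour density and thermal speed, against fractional pressure excess should approximately collapse the curves.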